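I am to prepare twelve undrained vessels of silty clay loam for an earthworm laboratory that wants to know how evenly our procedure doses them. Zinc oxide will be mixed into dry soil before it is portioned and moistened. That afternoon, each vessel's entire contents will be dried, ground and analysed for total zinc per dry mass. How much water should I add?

Leaching is the obvious worry, but these vessels have no drains.

What catches my eye is that the customary 40–60% of water holding capacity belongs to artificial soil. A rule moved between materials assumes properties that the second may lack. Fine pores hold water so tightly that this loam could be far too dry for breeding worms, which is why reproduction tests should match suction, near −40 hPa, often at 65–80% of capacity.

But that can only distort a result that responds to water availability. The loam may well be at high suction, yet the zinc is distributed before wetting, and I dry everything before analysis. Total zinc cannot change.

I will use the usual 50%, weighing in the water after allowing for what the soil already contains, and report the variation in zinc between vessels.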